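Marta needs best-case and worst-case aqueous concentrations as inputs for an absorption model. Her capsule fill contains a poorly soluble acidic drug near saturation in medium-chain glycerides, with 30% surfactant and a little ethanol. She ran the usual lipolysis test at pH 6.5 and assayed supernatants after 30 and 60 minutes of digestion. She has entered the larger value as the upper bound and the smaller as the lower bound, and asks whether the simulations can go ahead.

The simulations should wait, because both values may lie well inside the true range. This type of formulation often peaks before digestion, when drug in fine droplets stays in the supernatant. Within minutes of enzyme addition, much of the drug can enter a dense oil and some precipitate. It then partly returns, so late samples can make the worst case look far too favourable.

Marta should obtain new bounds as follows.

1. Run a pilot at the intended loading and enzyme activity. Sample during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion, adding an earlier point if the model is sensitive to the exact minimum.
2. Take the upper-bound sample at the end of dispersion, immediately before adding enzyme.
3. Take the lower-bound sample at the pilot's minimum, or about 5 minutes into digestion if a pilot is impossible. Inhibit lipase at once, since the composition is changing quickly.
4. Spin all samples alike, for example at 9,800 g and 37 °C for 15 minutes. Withdraw supernatant without touching the drug-rich oil just above the pellet.
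5. Assay uncentrifuged material too. Percent aqueous is 100 × aqueous concentration / total concentration, corrected for dilution by enzyme and titrant. Compare different loadings by absolute concentration.
6. Check that the high sample is near the total and the low sample well below it. If not, return to the time course, because relabelling samples cannot recover a missed extreme.

The pilot matters because the evidence for this pattern is limited to one acid and its salts. Marta should also state in the model that these bounds include drug in droplets and micelles. They need not track free concentration or membrane flux.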